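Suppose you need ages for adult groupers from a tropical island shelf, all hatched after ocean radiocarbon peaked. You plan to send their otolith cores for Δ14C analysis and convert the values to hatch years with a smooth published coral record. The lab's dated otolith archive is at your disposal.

1. First analyse 8 to 10 local age-0 otoliths and adult edges covering the hatch years. Even a smooth coral record can run higher than local fish, making them seem younger.
2. Subtract each value from the coral's at that sample's formation midpoint. The coral's location cannot tell you the sign.
3. Divide the mean gap by the coral's absolute slope. A positive result is the years by which ages would fall short.
4. Use the coral if the gap is steady and within about a year. If not, try building a local known-age curve.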